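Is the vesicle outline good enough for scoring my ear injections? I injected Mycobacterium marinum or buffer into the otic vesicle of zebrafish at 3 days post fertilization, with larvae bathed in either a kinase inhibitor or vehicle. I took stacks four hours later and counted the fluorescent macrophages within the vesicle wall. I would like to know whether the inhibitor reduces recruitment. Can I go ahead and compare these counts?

Your larvae were injected at 3 days post fertilization, and at that age the vesicle wall is a suitable counting boundary. Macrophages responding to this bacterium enter readily enough that an interior count at four hours can reveal a recruitment defect.

The boundary becomes a problem in larvae a day older. At 4 days, cells enter less readily and build up around the ear, so an interior count understates recruitment and can conceal a difference between treatments. Those larvae need the adjacent tissue scored as well. Yours do not, and you can keep the outlines you have drawn.

For the vehicle group, subtract the mean count in buffer-injected ears from the mean count in infected ears. Do the same for the inhibitor group. This accounts for cells that were already present or came because of the needle. Then compare the two net values and report their difference with a confidence interval.

If the inhibitor lowers recruitment, check total macrophage numbers and responses to other stimuli, such as leukotriene B4 and tail fin amputation, before describing the effect as specific to infection.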